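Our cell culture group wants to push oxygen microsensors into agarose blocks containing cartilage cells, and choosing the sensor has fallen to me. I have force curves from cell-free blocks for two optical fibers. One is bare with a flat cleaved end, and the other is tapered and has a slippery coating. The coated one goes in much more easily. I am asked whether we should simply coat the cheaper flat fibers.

A quick yes would credit the coating with a difference that may belong to the tip. Flat ends can drive conical cracks and compress agarose, so force climbs tens of times faster than with a fine point opening a straight crack. Still, lubrication can reduce peak force by something like eightfold, so I cannot dismiss friction. Our curves change both things at once.

I need each tip shape both bare and coated, at one speed and depth in cell-free gel. I will pilot the bare flat fiber to make sure the load cell has ample range. Then I will video every condition with 2 mg/mL DiI in ethanol to reveal cracks, measure how far the tip really advances, and log retraction force as a sign of friction or adhesion. I will fit post-puncture slopes individually and pool only matching crack types.

If coated flat fibers still make cones and climb steeply, we need the taper. Experience varies between labs, and I am extrapolating from polyimide, so these checks come before any order.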